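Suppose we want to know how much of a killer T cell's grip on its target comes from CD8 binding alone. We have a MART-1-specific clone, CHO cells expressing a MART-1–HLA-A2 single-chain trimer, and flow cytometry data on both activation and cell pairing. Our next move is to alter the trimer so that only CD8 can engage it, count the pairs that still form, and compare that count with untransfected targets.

That estimate will be only as good as the mutant we pick. Many of you would look up a hotspot and order K66A. But hotspots vary with the peptide and receptor, and any recognition left over activates integrins, tightening the grip. You would credit that to CD8. K66A can also thin out the trimer on the surface, even though its peptide is tied on, which pushes your estimate the other way.

So begin with V152E, at position 152 of the mature heavy chain. This change can stop activation where K66A cannot, while leaving expression and CD8 function intact. We know that for very few receptors, so we test ours. Give the clone three hours with mutant targets expressing as strongly as bright wild-type targets, and insist on untransfected levels of CD107a, IFN-γ and TNF. Next, confirm that a nonstimulatory V152E trimer still amplifies the response to scarce agonist on the same cell. Then count pairs using targets without wild-type agonist, remembering that absent activation does not prove absent TCR binding.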